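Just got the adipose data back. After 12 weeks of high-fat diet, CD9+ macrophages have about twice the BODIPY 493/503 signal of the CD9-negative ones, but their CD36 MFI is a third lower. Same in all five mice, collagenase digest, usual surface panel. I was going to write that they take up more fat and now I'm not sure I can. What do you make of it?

You can say they contain more neutral lipid, but not that they take up more. BODIPY 493/503 reports stores, which also depend on lipolysis and oxidation. Lower surface CD36 doesn't contradict that, and I see three likely explanations:

1. They acquire lipid by other routes. CD9+ macrophages cluster around dying adipocytes and ingest their contents, so stores needn't track CD36.
2. CD36 has been internalized, as happens after ligand binding. Compare surface staining with total staining after permeabilization. A gap that closes suggests redistribution. Some peritoneal macrophages gain surface CD36 on warming, so a cold stain can understate what's available for uptake. To see whether yours do, stain one aliquot kept cold and another after 20 minutes at 37°C, comparing within each subset.
3. The measurement is skewed. These cells are large and autofluorescent, so subtract each subset's own FMO, recheck singlet gates and look for BODIPY overcompensation in the CD36 channel. Start here, since you may already have the files.

Dimmer CD36 doesn't rule out higher uptake either. To test uptake, give a separate aliquot about 1 µM BODIPY FL C16 in 0.1% fatty acid-free BSA for 5, 15 and 30 minutes at 37°C, with ice and no-probe controls. Wash cold, then surface stain. Leave out 493/503, which shares the channel, and image a few cells to confirm the lipid is inside rather than adherent adipocyte debris.

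For now, I'd write: "CD9+ macrophages showed approximately twofold higher neutral lipid staining despite lower surface CD36."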